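How much should you trust a test in which nothing happens? Two strains of cheese bacteria may barely digest themselves in plain buffer at 30 °C and so seem identical. Warm that buffer to 37 °C, and one can break down distinctly faster.

Similarly, an extract may leave pigmentation genes untouched in isolated pigment cells, yet switch them on alongside a hormone dose too small to act alone. Both first tests lack the circumstance that lets the difference matter.

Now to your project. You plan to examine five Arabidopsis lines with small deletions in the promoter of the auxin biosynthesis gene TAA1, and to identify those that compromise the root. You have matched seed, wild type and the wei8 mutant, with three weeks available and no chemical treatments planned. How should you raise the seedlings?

You are seeking subtle effects with the environment still undecided, and convenient environments tend to conceal them. Flat, lit plates would be your cool buffer or hormone-free dish. Since even wei8 looks nearly normal there, you could dismiss important promoter regions.

Your remedy needs no additive, and its mechanism is unknown. Keep the plates vertical through three days of darkness and four of continuous light, which makes wei8 roots stray from gravity and their meristems degenerate. Sow both controls beside the deletions and score direction and tip structure. Your lines may be milder, and the evidence is slim, so interpret negatives only once wei8 clearly shows both defects.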